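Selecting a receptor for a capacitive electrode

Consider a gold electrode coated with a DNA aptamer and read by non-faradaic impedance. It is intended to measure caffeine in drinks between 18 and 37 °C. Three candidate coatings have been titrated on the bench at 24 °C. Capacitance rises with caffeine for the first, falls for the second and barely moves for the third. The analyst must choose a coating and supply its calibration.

These results describe only 24 °C. The layer's capacitance follows C ≈ εA/t, with permittivity ε, area A and thickness t, so even a neutral ligand can signal by reshaping the DNA. Temperature alters the shape from which the aptamer starts. Binding may therefore compact the layer, extend it or leave it unchanged, and the third coating may bind perfectly well.

Titrate at least three electrodes per candidate, with nonspecific DNA controls, at controlled temperatures of 18, 21, 25, 30, 35 and 37 °C. At each, obtain a stable blank C₀, add ascending concentrations for 15 minutes apiece, and retain the sign of R = C − C₀. Where R clearly exceeds the controls, fit R = Rmax·c/(KD + c), with c the free concentration and KD an apparent constant.

Choose a coating whose response remains strong and of one sign, or thermostat the cell away from any null. Calorimetry at a null shows whether binding survives. The evidence comes from cortisol aptamers on transistors, so only this series will establish whether a given electrode behaves similarly.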